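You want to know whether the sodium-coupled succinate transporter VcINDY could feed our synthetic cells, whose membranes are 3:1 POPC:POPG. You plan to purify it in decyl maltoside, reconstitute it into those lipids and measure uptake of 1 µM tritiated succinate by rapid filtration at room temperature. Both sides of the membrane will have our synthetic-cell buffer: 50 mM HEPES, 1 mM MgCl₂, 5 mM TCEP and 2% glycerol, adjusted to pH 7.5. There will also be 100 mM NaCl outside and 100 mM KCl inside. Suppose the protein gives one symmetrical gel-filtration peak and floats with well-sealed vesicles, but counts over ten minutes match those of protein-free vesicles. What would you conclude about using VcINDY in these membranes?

A symmetrical peak argues against gross aggregation, and flotation with sealed vesicles makes failed incorporation or leakage less likely, although neither proves the protein is active. Mixed orientation shouldn't abolish uptake by a reversible carrier. POPC and POPG form a fluid bilayer at room temperature, so there is no obvious reason for them to stop it completely.

At pH 7.5, succinate is mostly the dianion that VcINDY carries, and 1 µM is reasonable for a tracer assay. Adjusting the buffer with NaOH would put sodium inside and weaken the gradient, but it would still point inward. Transport also brings in net positive charge, which builds an opposing voltage. I'd expect both effects to reduce accumulation while leaving something above background over ten minutes.

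That leaves the other buffer ingredients. Glycerol at 2% should be harmless, and 1 mM magnesium will bind little of the succinate. TCEP is easy to pass over as just a reductant, but it is a small molecule with three carboxylate arms, present in five-thousandfold excess over your substrate. VcINDY recognises succinate through its carboxylates, so TCEP could plausibly occupy the site without being transported. Even binding a few hundred times more weakly than succinate, it could suppress most of the uptake while leaving gel filtration and flotation looking perfect. It is also on both sides of the membrane, with access to the site whichever way it faces.

I wouldn't conclude that VcINDY fails in these membranes, because you have tested the lipids and the buffer together. My leading suspect is TCEP. I would repeat the reconstitution in the same lipids without it on either side, alongside a matched portion containing 5 mM. Uptake only in its absence would mean that your synthetic cells need a different reductant and can keep their membranes. I'm confident that rejecting the lipids now is premature, but only moderately confident that TCEP is the cause.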